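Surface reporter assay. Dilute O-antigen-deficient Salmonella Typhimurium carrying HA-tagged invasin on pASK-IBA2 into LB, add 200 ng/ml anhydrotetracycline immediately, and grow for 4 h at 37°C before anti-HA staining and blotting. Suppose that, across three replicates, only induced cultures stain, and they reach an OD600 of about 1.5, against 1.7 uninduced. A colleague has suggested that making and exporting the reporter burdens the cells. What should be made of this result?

The result supports inducible display of HA-tagged invasin on the cell surface, with a small growth cost that does not alter that reading.

Your colleague may well be right about the burden, since making an outer membrane protein uses ribosomes and export machinery. However, an OD600 of 1.5 against 1.7 is a shortfall of about 12%, or roughly a fifth of one doubling after four hours of growth. Cultures are slowing at these densities, so the endpoint may understate an earlier difference in rate, but these cells were induced from the moment of dilution and still grew almost as dense as the controls.

For burden to explain the staining, it would have to damage envelopes widely enough to let antibody reach tag trapped inside. Damage on that scale would be expected to cause stalled growth or lysis, and neither is apparent. The density difference cannot create the signal either, because 12% fewer cells would, if anything, give slightly less total staining.

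The pattern is what the design predicts. Anhydrotetracycline at 200 ng/ml is a standard dose for the tet promoter of pASK-IBA2, the lack of O-antigen helps antibody reach the surface, and the negative uninduced cultures argue against nonspecific binding. Keep the induction conditions, load equal OD units on the blot, and report reproducible, induction-dependent surface staining with a slightly lower final density.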